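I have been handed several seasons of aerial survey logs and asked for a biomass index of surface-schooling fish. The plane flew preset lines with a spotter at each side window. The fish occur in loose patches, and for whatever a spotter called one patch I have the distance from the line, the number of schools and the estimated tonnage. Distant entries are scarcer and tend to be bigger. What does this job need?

My instinct is to fit a detection function with a size covariate. But spotters might split nearby patches and lump distant ones, producing this pattern without missing anything extra. I would then be correcting for fish already counted.

Regrouping preserves totals, so I will first plot total schools and total biomass in equal-width distance bands, bootstrapping transects to see whether noise could hide a decline. If both stay flat out to w, I will use a strip transect: biomass within w divided by 2wL, where L is distance searched. That gives a relative index. If totals fall, I will narrow the strip or model detection.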